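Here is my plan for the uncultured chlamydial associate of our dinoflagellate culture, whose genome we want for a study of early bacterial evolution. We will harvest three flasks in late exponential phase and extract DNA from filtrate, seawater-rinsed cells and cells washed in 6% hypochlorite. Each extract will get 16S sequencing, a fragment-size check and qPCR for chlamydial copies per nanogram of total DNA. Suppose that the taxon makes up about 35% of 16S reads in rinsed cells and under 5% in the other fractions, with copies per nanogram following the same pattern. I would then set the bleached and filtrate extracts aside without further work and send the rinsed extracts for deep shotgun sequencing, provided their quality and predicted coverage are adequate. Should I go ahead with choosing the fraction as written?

The best fraction is the one that yields the most usable chlamydial sequence per run, so what matters is whether your measurements could rank the extracts wrongly.

A 35% share of 16S reads could mislead, because it ignores the dinoflagellate's very large nuclear genome and is subject to primer bias. However, your qPCR measures copies per nanogram of total DNA, which includes the host, and it gives the same ranking. Even the best extract could be mostly host DNA or badly fragmented, but your coverage prediction and size check address both possibilities before you pay for sequencing.

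The drop after bleaching is more curious, since chlamydiae are intracellular and might be expected to be protected. Hypochlorite may have entered the cells and damaged their DNA, or the organism may sit at the surface or inside another protist. Those possibilities would matter for a claim about where it lives. None makes the bleached extract a better source of its genome, and its evolutionary placement does not depend on settling them.

The filtrate might have offered extracellular particles with little host DNA, but that advantage would have appeared as more copies per nanogram, and you would have measured fewer.

Finally, rinsed cells will carry other bacteria, and sequencing the other fractions could help separate genomes by differential coverage. That is unlikely to be needed for an abundant, phylogenetically distinctive target, whose contigs should be recognisable by composition, coverage and marker genes.

Yes, go ahead as written. Given those results, I am highly confident that the rinsed extracts are the right choice, and if they pass your quality and coverage checks, I expect a good draft genome, though not necessarily a closed one.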